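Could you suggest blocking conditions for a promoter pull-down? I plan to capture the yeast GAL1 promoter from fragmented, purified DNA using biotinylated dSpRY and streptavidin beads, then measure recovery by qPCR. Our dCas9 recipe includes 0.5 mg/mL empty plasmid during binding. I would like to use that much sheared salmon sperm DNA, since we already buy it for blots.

Choose the salmon DNA dose independently. Near that concentration, SpRY still cleaves slowly amid plasmid but makes no detectable product amid salmon DNA. The disparity also appears in binding to an easily unwound target, so your capture may suffer too. An empty eluate would be easy to blame on the guide.

1. Set up small captures with no blocker, plasmid and your salmon stock, using 0.5 mg/mL for both DNAs. Hold the yeast input constant, as it also competes.
2. Allow binding for 1, 10 and 120 minutes, then collect and wash identically.
3. Measure GAL1 and an unrelated locus as percentages of input. Scaling each series to its last point would erase differences in final recovery.
4. If the blockers differ or recovery stays at baseline, I would try less DNA before an overnight incubation. Test each at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL.

Record blocker, dose, capture speed and final recovery together. Scale up the lowest dose that suppresses the unrelated locus while leaving ample GAL1.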